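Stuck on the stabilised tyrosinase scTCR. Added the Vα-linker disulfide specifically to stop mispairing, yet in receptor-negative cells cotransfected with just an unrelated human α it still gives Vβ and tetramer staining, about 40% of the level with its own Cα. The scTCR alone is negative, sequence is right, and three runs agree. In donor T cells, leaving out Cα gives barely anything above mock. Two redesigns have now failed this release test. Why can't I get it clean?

Your construct is probably fine, and the release test is the problem. The disulfide stabilises Vα against Vβ, but leaves Cβ free to bind any Cα. With no competing β chain, nearly any α can lend its Cα and carry the scTCR to the surface. Retained tetramer binding suggests your own Vα/Vβ site is intact, whereas a hybrid with an unrelated Vα should lose it. In donor cells, endogenous β competes for that α, which fits your near-mock result.

I'd pause redesigning and run one comparison, including the scTCR without the disulfide:

- Add a full-length β from a different Vβ family, with and without your Cα. Without Cα, staining should fall sharply. With it, tetramer binding should stay strong.
- Test Vα displacement directly. Silence the scTCR with a CDR3α point mutation, checking that with Cα it reaches the surface but loses tetramer binding. Then supply the intact parental α instead, with and without β. Restored binding means Vα replacement.
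- Repeat the competition with two or three other human α chains, since they differ in pairing strength.

Then base release on donor T cells, requiring near-background staining without Cα, proportional Vβ and tetramer staining with it, and no response to antigen-negative targets. Include a transduction marker so that a negative result proves something. Check the silenced version there too, comparing parental α against Cα as background. There is no established cutoff, so judge against replicate variation.

If true mispairing persists, knock out TRAC and TRBC, making sure the guides spare your construct. Avoid knocking out TRBC alone, which frees endogenous α and recreates your test conditions.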